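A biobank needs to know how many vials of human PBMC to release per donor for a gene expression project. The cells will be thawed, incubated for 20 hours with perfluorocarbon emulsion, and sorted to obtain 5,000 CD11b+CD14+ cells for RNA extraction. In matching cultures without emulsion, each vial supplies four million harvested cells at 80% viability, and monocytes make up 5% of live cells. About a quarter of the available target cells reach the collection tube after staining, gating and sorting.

Request three vials per donor, budgeting for a twentieth of the unlabeled monocyte frequency.

To see why, start with N harvested cells. With viability v, baseline fraction b and processing recovery s, an unlabeled culture delivers N × v × b × s monocytes. That suggests 500,000 cells would suffice, well under one vial.

However, a monocyte is sorted only if it leaves the flask and still displays CD14. Labeling may interfere with either, although the mechanism is unproven. Viability captures neither effect, so we need another term, r, the labeled-to-unlabeled frequency ratio. It can be around a tenth or less, and 0.05 is a cautious starting value. For a target T:

N = T / (v × b × s × r) = 5,000 / (0.8 × 0.05 × 0.25 × 0.05) = 10 million.

This rounds up to three vials. Because r is poorly established, run paired cultures from several donors, check absolute yields, and reset it just below the lowest ratio. Extra vials cannot remove selection bias, so the RNA may describe an atypical subset of monocytes.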